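How can a quality check pass when the data are flawed? Brain imagers delete frames spoiled by head movement, then check whether their results track average motion. An average over the surviving frames omits the worst movements, so the check can pass while results still depend on how much each person lost.

Any comparison made after a selective discard can hide a difference that lies in the discarded part.

**Exercise**

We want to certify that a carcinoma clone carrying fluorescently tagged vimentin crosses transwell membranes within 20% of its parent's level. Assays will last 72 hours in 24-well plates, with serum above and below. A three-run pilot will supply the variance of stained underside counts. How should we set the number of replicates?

**Solution**

Cells still on the membrane correspond to the surviving frames. Vimentin levels influence anchoring, and a tag might too. If so, the clone's crossing will be undercounted by a different amount from its parent's, and more replicates could simply certify a false match with greater confidence. The analogy has one limit: spoiled frames should stay out, whereas missing cells belong in the answer.

Over three days in serum, cells can cross and then settle in the lower well, so two lines with equal underside counts may differ in crossing. Have the pilot measure underside cells, U, and floor plus viable floating cells, D. Multiply mean cells per field by surface area over field area, since adding raw counts underweights the floor about sixfold. Check that the lines divide and survive similarly. Then calculate replicates from the run-to-run variance of U + D, and apply the 20% margin to that total.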